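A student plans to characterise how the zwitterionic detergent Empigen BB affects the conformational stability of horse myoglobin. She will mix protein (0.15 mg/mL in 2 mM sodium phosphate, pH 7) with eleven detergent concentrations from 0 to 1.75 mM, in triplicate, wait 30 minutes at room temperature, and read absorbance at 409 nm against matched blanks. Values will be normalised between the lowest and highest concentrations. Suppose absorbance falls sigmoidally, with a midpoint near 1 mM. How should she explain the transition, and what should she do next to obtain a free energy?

Absorbance at 409 nm reports the environment of the heme in metmyoglobin. Matched blanks remove the detergent's own absorbance, but the samples still differ in more than protein conformation, because increasing detergent also provides somewhere for hydrophobic heme to go. Empigen BB forms micelles at roughly 1 to 2 mM, so the transition lies where micelles or protein-bound clusters become available. Heme transfer could produce the entire decrease while the globin retains much of its helix. Unfolding may accompany it, but this wavelength cannot distinguish the two. Normalising does not help, since it simply assigns the value at 1.75 mM to an unfolded state that has not been demonstrated.

The usual conversion to free energy raises a second problem. Linear extrapolation, as used for urea, assumes a reversible two-state reaction whose free energy changes linearly with denaturant concentration. Detergent binds cooperatively, and its monomer concentration levels off as micelles form. The protein is also about 9 μM, so binding a few tens of molecules each would remove roughly 0.2 to 0.4 mM, a substantial part of the midpoint concentration. These effects, along with the energy of heme binding to detergent, do not cancel on extrapolation to zero.

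She should describe the curve as detergent-induced disruption of the heme site, probably involving heme release, with an apparent midpoint near 1 mM under these conditions. She should not derive an unfolding free energy from it. The next steps are full Soret spectra and far-UV circular dichroism across the same series, with checks of time dependence, reversibility and dependence on protein concentration. Loss of the Soret band with retained helicity would indicate mainly heme extraction. A free energy requires a separate, demonstrably reversible experiment, such as urea or guanidinium titration of apomyoglobin, or of the holoprotein using a model that includes heme dissociation.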